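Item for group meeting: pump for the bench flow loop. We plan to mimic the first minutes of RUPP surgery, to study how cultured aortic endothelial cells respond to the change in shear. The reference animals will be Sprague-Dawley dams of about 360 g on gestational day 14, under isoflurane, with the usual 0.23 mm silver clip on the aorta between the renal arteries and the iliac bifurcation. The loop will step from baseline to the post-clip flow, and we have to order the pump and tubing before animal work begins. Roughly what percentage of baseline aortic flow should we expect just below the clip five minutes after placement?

The familiar figure for RUPP is a reduction of about 40%, which would suggest setting the loop to 60% of baseline. However, that figure describes uterine perfusion pressure in the established model. The loop needs flow through the aorta itself at five minutes, before collateral vessels have enlarged, so the clip geometry is a better starting point.

The infrarenal aorta in a rat this size has a lumen somewhat over a millimeter across. Flattening it into a 0.23 mm gap also puts two layers of wall inside that gap. If each is roughly 0.08 to 0.10 mm thick, the remaining slit is only 0.03 to 0.07 mm high. For a slit 0.05 mm high, 2 mm wide and 1.5 mm long, a pressure drop of 70 mmHg drives about 2 mL/min of blood. Baseline flow is plausibly 10 to 20 mL/min. These dimensions are assumptions, and flow varies with the cube of slit height, but they point to a severe obstruction.

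Compensation is unlikely to rescue much. Downstream dilation helps little once the clip supplies most of the resistance, and isoflurane blunts any reflex rise in upstream pressure. Existing collaterals can support distal pressure and keep the hindlimbs viable, but they mostly rejoin farther downstream and add little flow just below the clip.

The best estimate is therefore about 15% of baseline, with a plausible range from nearly zero to 35%. A fall well beyond 40% is likely, although the exact value is uncertain. Order a pump and tubing that run steadily from full baseline down to a few percent of it, and fix the final step size with a flow probe in the first animals.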